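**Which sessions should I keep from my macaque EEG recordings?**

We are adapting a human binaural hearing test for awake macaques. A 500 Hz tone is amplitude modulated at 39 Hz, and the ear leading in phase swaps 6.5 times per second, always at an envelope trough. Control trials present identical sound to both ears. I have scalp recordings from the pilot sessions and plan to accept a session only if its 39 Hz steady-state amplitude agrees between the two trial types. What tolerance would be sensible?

I would not set a tolerance at 39 Hz, because a clean session could fail it. The response to the swaps is not a sine wave, so it has harmonics at multiples of 6.5 Hz. The sixth is exactly 39 Hz, and no epoch length will separate it from the envelope response.

If the envelope response has amplitude A and the harmonic has amplitude H at relative phase φ, you measure sqrt(A² + H² + 2AH cos φ). A small harmonic thus shifts the peak by about H cos φ. In humans, expect a modestly larger peak with switching at these rates, even though a lone phase change can briefly suppress the response.

Here is what I would do.

1. Move the modulation to 78 Hz and keep the swap rate. This matters most, since the overlap then involves the twelfth harmonic, by which point the series should have largely faded.
2. Interleave controls with equally large phase jumps that are identical in both ears, so each ear is disrupted equally in both trial types.
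3. Cut epochs containing whole switching cycles. Four seconds holds 13 complete left-right cycles. Average the complex spectra, then take magnitudes.
4. Plot all multiples of 6.5 Hz for both trial types. In your pilots, peaks at 32.5 and 45.5 Hz during swapping would suggest extra energy at 39 Hz too.
5. Compare those peaks with the difference between conditions at 39 Hz, since they can look trivial beside the whole peak. Similar sizes make overlap plausible. Do not subtract them, because that ignores phase.
6. If overlap is plausible, take envelope amplitude from the controls, and accept sessions on their nonharmonic noise bins and artifact rejection rates.

The frequencies certainly coincide, but overlap has not been directly shown to cause the increase, and side peaks could also reflect a periodically fluctuating envelope response. The evidence is narrow and human, so the direction may differ in macaques. Repeat the check at 71.5 and 84.5 Hz after changing the modulation.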